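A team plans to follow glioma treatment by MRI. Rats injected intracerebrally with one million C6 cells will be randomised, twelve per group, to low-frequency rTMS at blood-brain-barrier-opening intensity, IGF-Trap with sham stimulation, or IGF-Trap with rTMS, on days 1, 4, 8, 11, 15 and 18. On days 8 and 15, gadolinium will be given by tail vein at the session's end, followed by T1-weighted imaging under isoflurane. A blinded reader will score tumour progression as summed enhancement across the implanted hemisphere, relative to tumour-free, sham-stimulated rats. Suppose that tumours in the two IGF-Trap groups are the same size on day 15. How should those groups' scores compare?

Gadolinium contrast agents are largely excluded by an intact blood-brain barrier. They brighten T1-weighted images wherever they leak into tissue, so summed enhancement reflects both the volume of leaky tissue and how leaky it is. It can stand in for tumour size only when permeability is comparable between groups.

Here, one group receives stimulation chosen to open the barrier, and gadolinium is injected at the end of that same session, while the opening should still be present. Extra contrast can enter the tumour margin and stimulated brain around it. Because the score covers the whole implanted hemisphere, all of this is counted as tumour. The sham group has only the tumour's own leakage. The tumour-free reference rats are also sham-stimulated, so normalising to them does not remove the extra signal, and blinding cannot remove it either.

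One might also wonder whether repeated stimulation injures the brain, leaving oedema or persistent leakage. That is unlikely with low-frequency sessions three or four days apart, since the opening is transient and should resolve between them. Oedema by itself also tends to darken T1-weighted images. The important distortion comes from the intended, reversible opening, which occurs even if the stimulation is entirely harmless.

The IGF-Trap plus rTMS group should therefore score higher than the IGF-Trap plus sham group, despite having tumours of the same size. The size of the gap cannot be predicted from these details, but it would make the combination look worse and could hide a real benefit in other circumstances. The team should perform contrast imaging before stimulation on days 8 and 15, or on separate days once the barrier has closed, and measure outlined tumour volume, checked against histology at the end.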